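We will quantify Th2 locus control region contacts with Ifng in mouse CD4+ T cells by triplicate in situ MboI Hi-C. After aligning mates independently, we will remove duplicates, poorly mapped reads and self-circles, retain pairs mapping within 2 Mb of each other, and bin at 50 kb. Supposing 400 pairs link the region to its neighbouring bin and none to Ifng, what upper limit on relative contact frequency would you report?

Before turning that zero into a limit, we need to ask whether a real contact could have reached your table. In the mouse, the Th2 locus control region lies within Rad50 on chromosome 11, while Ifng is on chromosome 10. Fixation, MboI digestion and ligation can join them if they touch, and aligning the mates independently will preserve that evidence.

The artefact filters could remove some genuine pairs, but they would have to remove nearly all of them to hide an appreciable signal. Duplicate removal keeps one copy of each molecule. Self-circles have both ends on one restriction fragment, which cannot describe a pair from two chromosomes. Mapping filters lose reads in repeats, but 50 kb bins around these genes should contain plenty of unique sequence. Those losses should be modest.

The 2 Mb rule has a much larger effect. Besides trimming distant pairs along a chromosome, it excludes every pair between chromosomes, since these cannot map within 2 Mb of each other. Your 400 neighbouring pairs pass, while every Th2–Ifng pair is discarded. You would get zero in all three replicates even if the loci touched in every cell.

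I would therefore report no upper limit from this analysis. The tempting 95% bound of 3/400, or about 0.75%, assumes that Ifng pairs could have been counted. Go back to the aligned reads, keep the artefact filters, and retain interchromosomal pairs, which needs no new experiment. Then compare the normalised Th2–Ifng count with other chromosome 10–11 bin pairs of similar coverage and compartment. If it is still zero, roughly 0.75% of the neighbouring-bin signal becomes a defensible limit on relative ligation frequency. Even that would not exclude a specific association, because contacts between chromosomes are usually so sparse at 50 kb that an enriched pair of bins could yield no reads at this depth.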